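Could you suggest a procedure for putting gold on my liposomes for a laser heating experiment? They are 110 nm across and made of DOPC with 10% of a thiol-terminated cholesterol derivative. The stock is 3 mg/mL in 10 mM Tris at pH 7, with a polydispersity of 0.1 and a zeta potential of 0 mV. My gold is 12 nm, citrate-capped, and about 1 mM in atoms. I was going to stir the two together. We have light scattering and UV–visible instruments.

Stirring them together is the right approach. Direct mixing runs into trouble when an anionic lipid, such as the phosphate-bearing thiol DPSH, makes vesicles negative enough to repel citrate gold. Yours read 0 mV in the working buffer, so that barrier is absent and you can use them as they are.

1. Record the Z-average, size distribution and absorption spectrum of each stock, diluted to the concentration it will have in the mixture.
2. Prepare matching liposomes with ordinary cholesterol in place of the thiol derivative, and take them through the same procedure.
3. Put 220 µL of colloid in a clean vial and start stirring. Keep the salt low so that the gold stays stable.
4. Add 100 µL of your liposome stock and stir for two hours at room temperature.
5. Repeat the size measurement. Attachment should increase the Z-average by something like two gold diameters, with polydispersity no higher than about 0.2 and no separate peak for free gold or aggregates. Require these signs together, because movement of the fitted vesicle peak is insufficient. Even a clear increase does not mean that the surface is fully covered.
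6. Take another spectrum, subtract the liposome background, and compare it with gold alone. A small red shift is compatible with attachment. Strong broadening or a blue color suggests that particles are clustering.
7. Repeat with several gold-to-lipid ratios, and choose the richest one that avoids aggregation. The volumes above come from other formulations and are only a first guess for yours.
8. Dialyze the chosen sample overnight against cold Tris, then measure it again to confirm that it is stable before heating.

Finally, compare it with the cholesterol control. Gold can adsorb to phosphatidylcholine without any sulfur present, so if both samples behave alike, report attachment without claiming that it is covalent.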